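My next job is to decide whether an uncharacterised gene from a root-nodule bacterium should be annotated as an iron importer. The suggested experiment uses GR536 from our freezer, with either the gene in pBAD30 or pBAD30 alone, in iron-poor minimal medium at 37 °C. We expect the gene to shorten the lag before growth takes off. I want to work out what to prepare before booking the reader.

A shorter lag than what, though? With pBAD30 alone, an apparent lag could really be cells bursting. That plasmid promotes early lysis in GR536, which is a ϕ80 lysogen, and filling the cloning site with something irrelevant can reduce it. I could get the expected picture from the wrong gene.

So my first task is a better comparator. I will clone an unrelated insert, which is known to help under these conditions, though I should allow for leftover lysis. Deleting the cloning site would also serve. I need plasmid-free GR536 as well, and an inactive candidate if I can identify a suitable residue.

Each strain gets iron-poor and iron-supplemented wells, all free of antibiotic. I will set six-minute OD600 reads and use a linear axis to look for hesitation or decline under about 0.25. The bare vector can have a few wells to show its behaviour, but I will not score against it.

I should have soft agar and a sensitive indicator strain ready. Around any dip, I will pellet samples and spot a tenfold series of each supernatant on the lawn. The titre per millilitre is plaques times fold dilution, divided by spotted volume in millilitres. A titre far above the plasmid-free culture's would point to induction, whereas no plaques would suggest different toxicity or an unsuitable indicator. I want colony counts from the same samples, because abundant phage need not mean poor growth.

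Should we later need a usable empty-vector control, I can use FLP to remove the FRT-flanked resistance cassettes. That cuts the lysis greatly in this strain without removing ϕ80.

I will start the control cloning today. The gene gets its annotation only if it outgrows the plasmid-free and insert-bearing controls specifically in iron-poor medium and then increases measured iron uptake.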